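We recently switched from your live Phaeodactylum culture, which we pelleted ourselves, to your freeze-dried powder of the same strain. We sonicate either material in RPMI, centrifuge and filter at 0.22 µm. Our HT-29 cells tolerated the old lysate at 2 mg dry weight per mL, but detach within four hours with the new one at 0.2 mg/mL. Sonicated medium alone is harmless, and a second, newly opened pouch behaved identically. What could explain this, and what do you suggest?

Our first suspect is residue dried onto the powder, possibly growth-medium salts, though 0.2 mg/mL is too little for osmotic damage. Pelleting live culture discarded most of the medium, whereas dried residues dissolve into your lysate and pass through the filter. The second pouch argues against spoilage after opening, though it may be from the same lot.

Before sonicating, wash the powder twice by suspending gently at 10% w/v in cold RPMI and pelleting at low speed. Save the washes and check them for protein and pigment, since dried cells can leak and a depleted lysate would also look less toxic.

Next come free fatty acids and their oxidation products. Damaged Phaeodactylum cells rapidly break down their EPA-rich lipids, and this can happen during harvesting, freezing, storage or rehydration, since freeze-drying doesn't destroy the enzymes. The products can damage membranes within hours.

The other candidates are proteases, released more completely from dried cells. Drying also makes cells easier to extract, so equal dry weights may give very different doses. Comparing protein in the two lysates will check that.

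We suggest one four-hour plate at 0.02, 0.06, 0.2 and 2 mg/mL, with serum held constant. Compare washed-powder lysate, the washes at equivalent doses, untreated lysate, lysate preincubated for 30 minutes with 1% fatty-acid-free BSA, and lysate heated at 95 °C for ten minutes, alongside fresh-culture lysate if you have any. Toxic washes with a better-tolerated lysate indicate removable material. Stain the detached cells with trypan blue. Dead cells and rescue by BSA point to lipids, while live floating cells and rescue by heat point to protease. If nothing helps, oxidation products become more likely.

If washing works, make it routine. For lipids, prepare the lysate on ice, use it immediately and include BSA in all treatments and controls. For protease, keep the heat step if your endpoint allows. Each may also alter the activity you're studying, so establish a new dose range for the powder. Store it dry and dark at −20 °C or colder.

Please send us the lot numbers so we can check the processing history and look into a different lot for comparison. If you need continuity with your earlier results, the safest course is to finish that series with live culture.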